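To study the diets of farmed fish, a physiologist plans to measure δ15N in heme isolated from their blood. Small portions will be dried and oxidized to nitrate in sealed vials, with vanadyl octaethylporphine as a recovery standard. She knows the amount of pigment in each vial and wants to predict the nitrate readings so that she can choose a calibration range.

A nitrate reading depends on the reagent as well as the pigment. With P moles of a four-nitrogen pigment, fractional conversion Y, and blank B, the reading is N = 4PY + B. Hence Y = (N − B)/(4P), and Y cannot simply be borrowed from another recipe.

Each mole of decomposing persulfate consumes about two moles of hydroxide. For 0.05 M persulfate, the remaining hydroxide is therefore the starting concentration minus 0.1 M. A weakly basic mixture keeps little or none, while 0.5 M NaOH keeps about 0.4 M. This is the probable, though unproven, reason that the stronger mixture digests dried vanadyl octaethylporphine almost fully without ultraviolet treatment, despite its insolubility.

Accordingly, autoclave each portion with 1 mL of 0.05 M K2S2O8 in 0.5 M NaOH for 55 minutes at 120°C, and calibrate for Y ≈ 1. Then 7 nmol of standard predicts 28 nmol above the blank, ten times what Y = 0.1 would suggest.

For heme, full conversion is unestablished. Irradiate it beforehand until exposed and unexposed splits give matching Y and δ15N.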